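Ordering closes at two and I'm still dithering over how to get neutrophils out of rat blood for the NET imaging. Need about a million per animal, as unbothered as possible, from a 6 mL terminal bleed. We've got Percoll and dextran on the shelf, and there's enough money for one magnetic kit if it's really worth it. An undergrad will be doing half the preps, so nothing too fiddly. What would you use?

I'd use the Percoll and keep the money. Six millilitres should contain roughly 3 to 8 million neutrophils, so modest recovery is enough, and imaging lets you exclude stray lymphocytes.

Collect into EDTA, dilute 1:1 in calcium- and magnesium-free HBSS, and split across three 15 mL tubes, each with 3 mL of 65% Percoll over 3 mL of 78%. Treat nine parts Percoll plus one part 10× PBS as 100%. Spin at 800 g for 30 minutes at room temperature without the brake, collect the lower interface, and wash twice at 300 g. Lyse briefly only if red cells would obscure the imaging. I'd skip dextran, which sediments rat red cells less well than human ones.

Those percentages are starting points, because rat neutrophils overlap with mononuclear cells in density. Have the undergrad practise on spare blood and cytospin every band. Plate promptly, rest the cells for 30 minutes, and always include an unstimulated well to reveal handling-induced NETs. Split each experimental group between you, too.

A kit becomes worthwhile if you need consistently high purity for bulk DNA assays or your preps disagree. It must be negative selection validated for rat neutrophils, since mouse cocktails won't transfer and positive selection risks activation. Before two, just check that you have 10× PBS, HBSS, lysis buffer and EDTA tubes.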